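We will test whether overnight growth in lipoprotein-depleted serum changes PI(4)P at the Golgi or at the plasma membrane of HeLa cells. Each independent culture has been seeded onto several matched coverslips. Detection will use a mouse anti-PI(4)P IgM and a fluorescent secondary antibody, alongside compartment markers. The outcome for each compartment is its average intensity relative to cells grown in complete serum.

Coverslips from each culture will be divided between the two established protocols, with digitonin for the Golgi and saponin for the plasma membrane.

Such a division is wasteful when the detector is recombinant SNAP-P4C, which reveals both pools and endosomes together in 0.5% saponin on ice after warm paraformaldehyde and glutaraldehyde fixation. Our detector, however, is an antibody. It largely misses one pool under either detergent, so the customary pair of preparations is appropriate.

Within each protocol, treated and control coverslips will be stained together and imaged at identical settings. We will measure mean intensity inside the relevant marker mask, subtract background, and average across cells. Each treated average will be divided by its matched control, with independent cultures serving as replicates.

The two compartments will be reported as separate outcomes, and no per-cell ratio will be formed because they come from different cells. To check specificity, additional coverslips will receive 100 nM inhibitor for 30 minutes, using PI4KIIIβ-IN-10 for the Golgi preparation and GSK-A1 for the plasma membrane preparation.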